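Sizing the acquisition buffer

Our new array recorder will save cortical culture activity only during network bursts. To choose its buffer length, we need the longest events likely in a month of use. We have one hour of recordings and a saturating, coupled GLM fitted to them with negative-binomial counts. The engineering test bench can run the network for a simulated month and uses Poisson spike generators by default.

Simply loading the weights will probably overstate the buffer needed, because bursts should stay frequent but lengthen.

1. Retain the fitted parameters, including shape r. A Poisson refit tends to make bursts very scarce.
2. Draw g from Gamma(shape r, scale 1/r) independently for every electrode and bin, then sample Poisson(gλ), where λ is the predicted mean. This reinstates the runs of zeros that apparently shut down saturated activity.
3. Check free-running durations under both samplers against the recorded hour before choosing a buffer, since the evidence for lengthening is only qualitative.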